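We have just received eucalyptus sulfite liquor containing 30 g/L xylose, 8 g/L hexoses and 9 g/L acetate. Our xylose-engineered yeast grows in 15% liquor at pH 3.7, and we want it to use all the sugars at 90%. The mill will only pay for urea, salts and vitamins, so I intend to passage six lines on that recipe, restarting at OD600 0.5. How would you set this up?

Give four lines 10 g/L yeast extract and keep two on the mill's recipe. Xylose is consumed last, so underfed cultures can become tolerant while never reaching it. Some richly fed lines later consume it on cheap supplements too.

Restart at OD600 0.1 or less, since dense inocula survive without adapting, and confirm xylose depletion before transferring. Finally, screen isolates from every line in concentrated liquor with the mill's supplements, putting residual xylose and biomass ahead of lag. The evidence is narrow and the split untested, so compare both groups' sugar use.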